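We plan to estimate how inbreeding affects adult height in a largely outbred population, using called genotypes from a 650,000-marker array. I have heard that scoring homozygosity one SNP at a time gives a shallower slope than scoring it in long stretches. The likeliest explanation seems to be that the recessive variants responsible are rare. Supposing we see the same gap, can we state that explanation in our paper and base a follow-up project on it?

You can offer it as a possibility, but the gap cannot establish it.

Related parents transmit long identical segments. F_ROH measures these as the genome fraction in runs of homozygosity over 1.5 Mb. The SNP-by-SNP score, F_UNI, also counts common-SNP homozygosity elsewhere, so write F_UNI ≈ F_ROH + e. In human array calls, e adds variance but little trait signal. If it is roughly uncorrelated with both height and F_ROH, the two scores have about the same covariance with height. A slope is covariance divided by predictor variance, so:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

F_UNI therefore gives the shallower slope, especially in outbred populations. Nothing in this derivation specifies causal allele frequencies. Rare recessive variants could explain why e carries little signal, but population structure could also supply the extra variance.

Findings vary between labs, so fit the scores separately and jointly with identical covariates. Look for a slope ratio near the variance ratio and little added by F_UNI. Unless that clearly fails, report F_ROH as your main estimate, and design the follow-up to test the rare-variant idea.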